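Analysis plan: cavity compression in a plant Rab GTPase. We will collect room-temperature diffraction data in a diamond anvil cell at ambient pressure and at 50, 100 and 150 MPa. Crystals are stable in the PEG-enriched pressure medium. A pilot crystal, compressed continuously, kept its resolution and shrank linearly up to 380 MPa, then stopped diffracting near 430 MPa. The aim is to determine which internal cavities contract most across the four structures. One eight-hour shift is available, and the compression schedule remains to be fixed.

We will compress directly to each pressure and collect as soon as the pressure reading and cell dimensions are stable, completing the series within the shift.

An overnight hold well below a transition is worth scheduling when the target lies beyond the point where steady compression destroys diffraction, probably by leaving a mixture of conformers in the lattice. Our highest target is 150 MPa, far inside the pilot crystal's linear range. No dataset requires crossing the event near 430 MPa, so a hold would spend beamtime without benefit.

Pressure will be read before and after each dataset. The ambient reference will be collected in the same medium, since concentrated PEG can bind and order loops. We will limit the dose and move to a fresh part of the crystal where possible.

All four models will be refined with one protocol and a common resolution cutoff. Cavities will be measured with a fixed probe radius and ranked by fractional volume change per MPa. A plot of cell volume against pressure will serve to check that the series stayed linear.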